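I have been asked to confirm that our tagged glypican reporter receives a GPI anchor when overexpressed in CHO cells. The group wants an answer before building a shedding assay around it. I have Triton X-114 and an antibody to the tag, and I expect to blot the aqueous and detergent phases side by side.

I need evidence of cleavage as well as partitioning. Certain anchored, aggregation-prone prion protein mutants remain partly aqueous in mouse N2a lysates. Whether my reporter does anything similar is something to check, so I won't start by denaturing everything.

First I'll separate native lysate, redilute the detergent phase, incubate it with and without phosphatidylinositol-specific phospholipase C (PIPLC), and separate again. I'll also probe an endogenous anchored protein. If the enzyme removes reporter from detergent, an anchor is present. If neither protein moves, I'll try fresh enzyme or another wash.

If only the control moves, or there is a large aqueous pool I need to explain, I'll treat the unresolved material with 3 M guanidine hydrochloride for 45 minutes. I'll then dilute with fresh Triton X-114 buffers, separate at 37°C, discard the aqueous phase, and redilute the detergent phase for the paired digest. Dilution to 0.5 M guanidine alone doesn't permit digestion. Material that enters detergent and is released counts as anchored. Anything else stays undecided, since some anchors resist PIPLC.

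I'll run the native digest first and skip guanidine if it settles the question.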